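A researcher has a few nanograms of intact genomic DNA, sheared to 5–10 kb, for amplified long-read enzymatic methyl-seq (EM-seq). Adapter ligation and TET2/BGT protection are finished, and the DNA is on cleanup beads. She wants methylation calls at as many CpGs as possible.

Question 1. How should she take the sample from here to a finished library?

Answer. Denature it in about 67% formamide at 80 °C. Elute in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill immediately. Add the APOBEC deamination reagents directly to make 100 µL, since the enzyme tolerates the remaining 13.4% formamide. After deamination, purify, amplify with a uracil-tolerant, long-range polymerase and remove short products.

Question 2. Why not use the usual 20% formamide at 85 °C and add PCR cycles?

Answer. Those conditions give less library, probably because heat breaks long strands. A strand broken between its adapters cannot amplify, so extra cycles only copy the survivors. Additional formamide lowers the melting temperature, letting strands separate with less heat.

Question 3. How can she tell whether the change helped?

Answer. The evidence for greater complexity is limited, so she should split spare DNA between both conditions and use equal PCR cycles. She should compare yield, then duplicates and CpG coverage at matched depth. An unmethylated spike-in will reveal incomplete deamination, which inflates methylation estimates.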